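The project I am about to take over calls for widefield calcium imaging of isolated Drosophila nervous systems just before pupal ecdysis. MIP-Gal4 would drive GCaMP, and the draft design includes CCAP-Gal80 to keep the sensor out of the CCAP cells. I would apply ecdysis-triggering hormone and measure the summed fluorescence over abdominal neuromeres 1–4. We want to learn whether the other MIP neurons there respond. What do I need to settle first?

A summed signal won't tell me which cells produced it, so everything rests on the CCAP neurons having no sensor. They are active during ecdysis, and even a little GCaMP in them could pass for a response from their neighbors.

That makes CCAP-Gal80 a poor first choice. In wandering third-instar larvae, it leaves some MIP-Gal4-driven EGFP in the CCAP neurons of precisely these segments, while Burs-Gal80 and Pburs-Gal80 each suppress it. I can't take it as given that the difference carries over to pupae or GCaMP, so I'll start with a bursicon line and verify it at my recording stage.

For that, I'll cross my driver to UAS-mCD8-EGFP with and without Burs-Gal80, dissect just before pupal ecdysis, and try the anti-EGFP and anti-MIP co-stain that works in larvae. I need MIP but no EGFP in the CCAP cells of all four segments, with my targets still green. I'll also look for sensor in those cells in the GCaMP animals.

Burs-Gal80 goes into the design, and recordings begin once those cells stain clean.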